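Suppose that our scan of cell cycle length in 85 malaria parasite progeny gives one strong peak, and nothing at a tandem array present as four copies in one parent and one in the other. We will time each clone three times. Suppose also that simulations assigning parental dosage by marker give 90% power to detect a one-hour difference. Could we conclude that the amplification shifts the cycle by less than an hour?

Both the scan and its power estimate take for granted that a repeat reaches the offspring at its parental length. Arrays can shed copies while keeping their markers, which shrinks the real contrast and leaves the simulated one untouched.

If your haplotype classes averaged two copies and one, only a third of a linear effect would remain, and you would need roughly nine times as many progeny. An hour's difference could easily go unseen, so you could say only that you had detected no haplotype effect.

To put a bound on dosage, count copies in all 85 timed cultures, dividing mean deduplicated depth over the repeat by depth over single-copy flanks. Estimate hours per copy within each genotype at the strong peak, and refit with copies as categories in case the response saturates. Make your claim only if the intervals for four copies against one exclude an hour in both backgrounds.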